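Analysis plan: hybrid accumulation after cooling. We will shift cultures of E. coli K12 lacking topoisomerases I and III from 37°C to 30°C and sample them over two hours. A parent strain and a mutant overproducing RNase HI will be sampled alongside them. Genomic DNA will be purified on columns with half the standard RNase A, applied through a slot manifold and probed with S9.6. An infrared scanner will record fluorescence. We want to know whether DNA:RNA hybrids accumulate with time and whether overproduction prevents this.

Every sample will be digested with RNase III, and the outcome will be the fluorescence lost when RNase HI is also added to the tube.

Raw fluorescence is unsuitable because S9.6 binds double-stranded and folded RNA as well as hybrids. On dot blots of E. coli K12 DNA, RNA that survives a reduced RNase A step can give a strong signal. This background is especially heavy in the double topoisomerase mutant when RNase HI is not overproduced. It can therefore imitate the very rescue we intend to test. A slot manifold and scanner will report the same antibody binding, however precisely they measure it.

We will follow a recommended digestion procedure, although it has not been evaluated against others.

1. For each culture and time point, place two 300 ng portions of DNA in RNase III buffer.
2. Give both portions 2 U of RNase III, and give one 0.8 μg of RNase HI as well.
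3. Hold both at 37°C for 3 hours.
4. Extract with phenol/chloroform and precipitate with ethanol.
5. Load equal amounts of recovered DNA in neighboring slots on one membrane, probe with S9.6 and scan within the linear range.

For each pair, we will calculate:

Hybrid signal = fluorescence after RNase III − fluorescence after RNase III plus RNase HI.

Fluorescence that survives both enzymes will never be counted. To verify the RNase HI treatment, we will include a known hybrid, which it must erase, and double-stranded RNA, which it must spare.

The presence of RNA background will not be taken to mean that hybrids are absent. This mutant retains true hybrid signal after RNase III, and overproduction lowers that signal. All time courses and strain comparisons will use the paired differences, and we will report prevention of accumulation only if overproduction suppresses a rise in those values.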